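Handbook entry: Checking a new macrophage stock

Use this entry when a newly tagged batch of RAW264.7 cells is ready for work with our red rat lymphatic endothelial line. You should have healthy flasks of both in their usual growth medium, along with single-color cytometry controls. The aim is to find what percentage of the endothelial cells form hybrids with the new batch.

1. Seed macrophages and endothelial cells at 1:2.5 in 5% FBS overnight, because serum helps attachment.
2. Wash three times with calcium- and magnesium-free DPBS, because continued serum exposure nearly abolishes fusion.
3. Incubate for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA so that hybrids accumulate.
4. Count double-positives among live red singlets. Expect up to about a third, with hardly any in a 10% FBS control.
5. Verify mixed cytoplasm and multiple intact nuclei, because engulfing starved cells also produces two colors.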